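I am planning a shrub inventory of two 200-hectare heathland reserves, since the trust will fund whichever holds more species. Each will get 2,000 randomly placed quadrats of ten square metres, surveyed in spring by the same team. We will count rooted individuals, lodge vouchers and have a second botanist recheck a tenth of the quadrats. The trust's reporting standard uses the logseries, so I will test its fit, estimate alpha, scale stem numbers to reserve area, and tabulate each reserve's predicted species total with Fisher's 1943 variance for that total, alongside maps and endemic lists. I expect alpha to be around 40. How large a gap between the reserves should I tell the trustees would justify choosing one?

My quadrats cover two hectares per reserve, so 99% of the stems will enter the totals only through extrapolation. Scaling up a hundredfold adds about alpha times ln 100, or 184 species that nobody will have seen. Misidentification worries me little given the vouchers and rechecks, and using one team in one season should keep detection comparable.

Fisher's variance is roughly alpha times ln 2, or 28, giving a standard error of 7.4 for the difference and a tempting threshold of 15 species. But it describes how counts vary between repeated samples of one community. It does not describe how far my prediction may fall from the number actually growing in the reserve, so it risks making a chance gap look decisive.

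Under the logseries, the number of species living only outside my quadrats is roughly Poisson, contributing a variance of 184. My estimate of that number also carries the error in alpha. If I count 20,000 stems, I expect about 250 species and a variance for alpha near 6.4, which becomes about 135 when multiplied by the square of ln 100. Together these give a standard error near 18 per reserve and 25 for the difference. The stem count is a guess, but doubling it barely changes the result.

Even this is probably optimistic. Shrubs grow in patches, and a reserve whose rarities are confined to a few wet hollows could look poorer than it is. Random placement does not remove that bias, and a good fit among the sampled species cannot verify the unseen tail.

I will tell the trustees that about 50 species is the smallest gap that would justify choosing on predicted richness, at roughly 95% confidence if the model holds. I will tabulate Fisher's variance as required, but put this wider prediction interval beside it, recalculated from the actual counts. Anything smaller I will report as unresolved.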